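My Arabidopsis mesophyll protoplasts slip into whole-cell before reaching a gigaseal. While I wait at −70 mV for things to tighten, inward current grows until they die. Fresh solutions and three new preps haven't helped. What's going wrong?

Most likely it's the wait at −70 mV. When these protoplasts open before sealing, sustained negative holding often makes inward current grow until they die. Set the command to 0 mV before contact, release suction at break-in, and wait. The current usually declines and stabilizes within ten minutes. Brief negative pulses are tolerated, but return to 0 mV for 20 to 30 seconds between sweeps.

The mechanism is uncertain and this may not suit every prep, so compare survival in five cells with what you get at −70 mV. Check input resistance and access with small steps, since even a poor seal passes little current near 0 mV. If they don't settle, work through these:

1. Too much suction or early voltage may rupture the patch. Approach with minimal positive pressure, release it on contact, and wait 30 seconds. Add only about 5 to 10 mbar of suction if needed, using a manometer. If still cell-attached at a few hundred megohms, go to −20 or −30 mV, and break in above a gigaohm. Those cells can be held near −40 mV if stable.

2. The tips may be too wide or sharp. Try freshly fire-polished pipettes of about 8 to 12 MΩ, since smaller patches resist rupture better.

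3. The recipe may leave the membrane taut, which remaking it wouldn't fix. Measure the osmolalities, make the bath 20 to 30 mOsm stronger than the digest with sorbitol, and match the internal to it. Include 10 mM CaCl₂ in the bath for sealing.

4. All three preps may be overdigested. If cells also burst untouched, peel the lower epidermis, digest for only 30 to 60 minutes, wash twice, and keep them on ice.

An instantaneous, linear current reversing near 0 mV suggests leak, whereas the classic inward K⁺ current activates slowly, mostly beyond −100 mV, and is usually small in mesophyll. However, AKT2-like K⁺ channels can be largely open at your 0 mV hold and resemble leak, so leave leak subtraction off. To tell them apart, apply one-second steps up to +120 mV and look for the current decaying as the channels close.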